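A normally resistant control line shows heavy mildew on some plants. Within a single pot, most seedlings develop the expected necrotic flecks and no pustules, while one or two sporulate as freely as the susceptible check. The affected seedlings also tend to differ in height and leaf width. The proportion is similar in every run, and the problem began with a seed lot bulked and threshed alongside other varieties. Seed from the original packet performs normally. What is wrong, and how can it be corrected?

The bulked lot has almost certainly picked up seed of a susceptible variety during harvest or threshing. Outcrossing is less likely, particularly if the resistance is dominant, and the normal behaviour of the original packet argues against a change in the mildew.

Replace the lot by multiplying from the original packet. Grow the plants apart, remove off-types, bag the heads before flowering, and thresh by hand or with thoroughly cleaned equipment. Test about 100 seedlings alongside the original seed and susceptible check before using the new stock.

If original seed is scarce, harvest resistant, true-to-type plants individually, test about 20 progeny from each, and bulk only uniformly resistant families. Keep a reserve cold and dry. Earlier runs should remain usable, but check any test lines threshed with that lot.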